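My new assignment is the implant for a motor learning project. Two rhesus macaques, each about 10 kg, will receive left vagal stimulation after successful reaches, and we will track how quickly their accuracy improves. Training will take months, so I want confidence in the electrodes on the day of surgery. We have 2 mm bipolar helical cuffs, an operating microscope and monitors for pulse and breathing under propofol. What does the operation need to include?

The main thing I need is time to find the sympathetic trunk. It normally lies right next to the left vagus in the rhesus neck, and in some animals the two share a sheath. Wrapping an apparently single cord could therefore pair every good reach with stimulation of both nerves. Taking presumed sympathetic tissue into the cuff also seems able to speed the heart, though that rests on little evidence.

Do I know what would drive the speeding? It might be direct sympathetic activation, or it might be a vagal sensory reflex that depends on where the cuff sits. My plan is the same under both explanations, as I want the trunk out of the cuff regardless.

I'll begin by mobilizing about 3 cm of vagus and tracking the trunk from one end of the exposure to the other. Any stretch where I can't track it counts as a suspected merger. If it is a separate structure, routine microdissection will move it aside with the outer sheath unopened. If the two are fused, I'll have to open the common sheath very gently. That can damage fiber bundles, so I'll reserve it for fused nerves, accepting that a few sympathetic fibers may stay within the vagus anyway. Then I'll wind on the cuff and see that no coil catches the trunk.

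For the functional test, the monkey must be breathing on its own under propofol. I'll use biphasic pulses of 100 µs per phase at 30 Hz, in 30-second trains at least 30 seconds apart, working upward within 0.2–2 mA until respiration slows. I anticipate a threshold near 1 mA, above which the rate roughly halves after a lag of about 15 seconds, with hardly any cardiac change. These are expectations for the anesthetized test.

A faster pulse will mean checking for trapped sympathetic tissue, repositioning and running the trains again. Once I can see the trunk lying free, and breathing slows without the pulse rising, I'll close.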